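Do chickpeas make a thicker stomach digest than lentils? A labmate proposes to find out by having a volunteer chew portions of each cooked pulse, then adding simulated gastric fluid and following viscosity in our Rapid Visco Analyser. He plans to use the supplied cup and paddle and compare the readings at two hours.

His plan needs a mixing check first. Chewed cereal foods get pulled around this instrument's smooth cup as a poorly mixed lump. That has been noted only in passing, and whether pulses do the same isn't established, so he cannot assume that his readings represent the whole digest.

He should halt a trial run of each pulse early and see whether a mass is riding on the paddle. If so, he should attach three plastic baffles, 1 × 1 × 50 mm each, vertically and equally spaced on the wall, about 1 mm clear of the standard paddle. They work for foods such as bread and porridge, but he must look again to confirm that they mix pulses.

Baffled readings are comparative because the geometry has changed. Any spikes might be fragments snagging, so their duration is no more than a clue to breakdown speed.

If both pulses mix unaided, he keeps the smooth cup. If either drags, both go in the baffled cup at identical settings, once he has seen it mix them.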